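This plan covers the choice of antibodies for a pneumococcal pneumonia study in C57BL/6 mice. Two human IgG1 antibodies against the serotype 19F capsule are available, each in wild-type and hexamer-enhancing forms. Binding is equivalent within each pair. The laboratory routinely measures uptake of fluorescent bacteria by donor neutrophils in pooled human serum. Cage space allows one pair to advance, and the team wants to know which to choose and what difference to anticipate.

Selection will rest on uptake in 2.5% C57BL/6 serum, a concentration that generally suffices with human neutrophils. The routine assay alone could overpromise, because a wild type that scarcely responds in human serum may be both opsonic in mouse serum and protective in mice.

All four antibodies will be tested in a twofold series starting at 8 µg/mL, with 2.5% IgG/IgM-depleted human serum run on the same day. Each serum requires wells without antibody, wells with irrelevant IgG1, and heat-inactivated counterparts for all candidates (56°C, 30 minutes). Only signal lost on heating will be attributed to complement.

Unnormalized mean fluorescence will be plotted by serum. The reported measure is the wild-type concentration divided by the mutant concentration producing identical uptake, or a lower bound where none matches. A pair that performs well in mouse serum and retains human activity will advance. A smaller mouse ratio means anticipating a smaller animal effect.

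This ratio is not validated for predicting protective doses. Bacteremia and survival, analyzed by sex, will therefore be compared with the wild type dosed at one and three times the mutant's level.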